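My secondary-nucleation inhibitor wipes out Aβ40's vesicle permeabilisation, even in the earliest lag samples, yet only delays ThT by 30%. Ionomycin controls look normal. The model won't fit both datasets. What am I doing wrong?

You're probably asking the model to explain two different effects with one rate constant. A 30% delay corresponds to only roughly halving the secondary nucleation rate, which should leave plenty of oligomers, and the earliest samples should still contain those from primary nucleation. I'd consider these causes, in order:

1. The inhibitor also neutralises existing oligomers or protects the membrane, so the activity it removes could well come from primary oligomers. It travels into the assay with your sample, and ionomycin only shows that the dye and calcium are working. You would need to remove or dilute it, or model this blocking separately.

2. The assay has a threshold. Halving the oligomers could put a weak signal below detection, in which case you need more sample and a calibration curve.

3. The inhibition is stronger than the half-time suggests. Shaking or stray seeds can keep aggregation fast despite reduced secondary nucleation, which normally starts well within the lag. Use freshly gel-filtered monomer without shaking, and fit whole curves at several inhibitor doses.

The quickest test is to split an active, uninhibited sample. Give one part buffer and another inhibitor a few minutes before the assay, matching your usual final concentration. If the activity vanishes, you have an effect that doesn't require any change in oligomer production. Put a third part on vesicles that have been exposed to inhibitor and then washed. Lasting protection points to the membrane, although a reversible binder could wash away.

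In the same session, dilute the uninhibited sample two-, four- and eightfold. If a twofold dilution kills the signal, the threshold alone could explain your result. If neither test accounts for it, compare ThT curves with 2% and 30% seeds to separate the effects on secondary nucleation and elongation.

For now, fit the ThT data alone and report permeabilisation as membrane activity of unresolved origin. If late addition does block it, measure oligomers independently, for example by SEC followed by an immunoassay of denatured fractions, sampling at matched fractions of each reaction's half-time.

Before refitting, check where the activity comes from. Aβ42's most strongly permeabilising oligomers appear to be mainly primary, but Aβ40 may differ. A primary product should rise well ahead of fibril mass, become scarce when 2% seeds remove the lag, and persist with a chemically unrelated secondary-nucleation inhibitor. If you can resolve single events, count large and small ones separately, since their origins may differ.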